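A spider biologist would naturally assume that years in ethanol at room temperature leave no useful RNA. Yet such specimens can yield thousands of coding sequences. Dehydration probably slows breakdown, and overlapping fragments are enough to reconstruct a gene.

A splicing researcher might similarly expect the detergent Empigen to strip away every protein not directly attached to RNA. But one assembly, the exon junction complex, clamps shut around the strand and stays on. Both researchers would be underestimating how much detectable material comes through hostile conditions.

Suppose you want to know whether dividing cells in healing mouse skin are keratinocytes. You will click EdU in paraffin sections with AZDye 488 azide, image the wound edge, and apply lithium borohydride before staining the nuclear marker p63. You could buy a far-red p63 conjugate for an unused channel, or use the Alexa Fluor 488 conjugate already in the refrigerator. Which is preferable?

The second option also assumes that a treatment leaves nothing to detect.

| Case | Treatment | What remains | Cost of assuming loss |
|---|---|---|---|
| Spiders | Long storage | RNA fragments | Needless collecting |
| Splicing | Empigen | Clamped complex | Indirect binding read as direct |
| Skin | Borohydride | Clicked dye | EdU read as p63 |

The rows share a pattern only, and the dye's resistance is unexplained. Its effect here would be to make labeled fibroblasts look like keratinocytes.

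Buy the far-red conjugate. In mouse paraffin sections, EdU clicked with AZDye 488 stays bright even after a second borohydride treatment, although similar dyes on antibodies bleach. Regard its channel as occupied once you have clicked. If you must use the green antibody, reverse the order: image p63, bleach at 1 mg/mL for 15 minutes, confirm that the signal is absent, and then perform the click, which tolerates the earlier treatment.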